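Reciprocal pull-downs are meant to establish which proteins belong to a complex: capture either partner with an antibody, and the other should follow. Yet real partners in membrane complexes often pass in only one direction, possibly because the antibody's target is buried. Demanding both directions discards real members. Any entry requirement does likewise when some true cases are ill equipped to meet it.

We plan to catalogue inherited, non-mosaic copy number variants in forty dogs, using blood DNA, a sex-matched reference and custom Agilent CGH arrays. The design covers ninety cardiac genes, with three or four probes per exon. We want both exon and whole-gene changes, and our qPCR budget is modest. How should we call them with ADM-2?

A score cutoff would also decide membership before any independent test. ADM-2 scores rise with the square root of probe count, so a one-exon deletion, like a one-way partner, can be real and still fall short. Our catalogue would then overrepresent long variants.

In human samples, raising the threshold from 6 to 8 can halve the true calls while long, shallow artifacts survive. Suspect the same in dogs, and proceed as follows.

1. Use threshold 6, with centralization and GC correction on and Fuzzy Zero off.
2. Keep intervals of two or more probes with an absolute mean log2 ratio above 0.3.
3. Require a third of the probes, or two in a three-probe call, to reach +0.5 for gains or −0.8 for losses.
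4. Have two people inspect every profile, including uncalled targets, and confirm reportable variants by qPCR.
5. Before fixing these settings, check that they retain small, known canine variants.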